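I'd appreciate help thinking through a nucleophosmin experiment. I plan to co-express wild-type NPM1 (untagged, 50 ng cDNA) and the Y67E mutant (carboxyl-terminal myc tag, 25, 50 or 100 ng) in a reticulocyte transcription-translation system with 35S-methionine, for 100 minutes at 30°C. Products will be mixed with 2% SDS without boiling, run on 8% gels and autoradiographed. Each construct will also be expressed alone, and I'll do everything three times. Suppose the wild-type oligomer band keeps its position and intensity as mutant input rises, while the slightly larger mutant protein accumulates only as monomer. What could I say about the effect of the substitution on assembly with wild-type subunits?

Your mutant differs from wild type by a tag as well as a substitution, so the tag deserves a look. To explain this result, it would have to block assembly almost completely. NPM1 pentamerizes through its amino-terminal core, which contains Y67, while the short myc peptide sits at the far end, beyond a long flexible region and a separate domain. That makes it an unlikely cause, although tagged wild type would confirm this easily.

The SDS also does more than prepare the sample, since it selects for oligomers that withstand detergent. Could mixed complexes form and then fall apart? If so, they would draw wild-type subunits away from the stable band. With equal expression and random mixing, only about one wild-type subunit in sixteen would remain in a purely wild-type pentamer. Your band would fade markedly, whereas stable mixed pentamers should shift it or add labelled material. You see neither, and the accumulating monomer shows that the mutant is being made.

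You could reasonably say that Y67E prevents detectable incorporation into SDS-resistant oligomers with wild-type NPM1, and does not dominantly interfere with wild-type assembly at up to a twofold excess of mutant cDNA. Weak, transient contacts remain possible, and the mutant-only lane will show whether self-assembly is also lost.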